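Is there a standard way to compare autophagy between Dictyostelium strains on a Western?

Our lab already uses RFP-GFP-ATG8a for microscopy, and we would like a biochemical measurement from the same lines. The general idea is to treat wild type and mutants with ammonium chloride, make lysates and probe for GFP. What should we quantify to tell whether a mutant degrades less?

Quantify the RFP-GFP fragment at about 54 kDa against the complete reporter at about 70 kDa. Using anti-GFP intensities with background removed, the index is I54 / (I54 + I70).

You may have seen protocols that measure 27 kDa GFP. They are right for fusions carrying only GFP. Your fusion can lose its ATG8a without the two fluorescent proteins ever detectably separating. If you regard the 54 kDa species as unfinished business and count only free GFP, every strain may score almost nothing, and a true defect disappears.

Leave the membrane intact between 20 and 100 kDa, and run a known autophagy mutant and untreated controls. The fragment should be recognized by anti-RFP as well as anti-GFP, and should be fainter in the known mutant. It need not vanish, as cells lacking ATG12 or ATG16 still make some autolysosomes.

Those checks matter because the evidence covers just one construct and treatment. Different linkers might release GFP. If you see it and it tracks autophagy, use (I54 + I27) / (I54 + I27 + I70). Either way, compare only strains treated alike, and avoid calling the number a degradation rate.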